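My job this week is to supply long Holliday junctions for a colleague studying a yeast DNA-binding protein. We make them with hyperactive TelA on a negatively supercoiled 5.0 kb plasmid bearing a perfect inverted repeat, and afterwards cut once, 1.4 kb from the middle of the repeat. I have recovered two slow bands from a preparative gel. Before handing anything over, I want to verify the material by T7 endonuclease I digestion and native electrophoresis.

What should good material look like? The arms are 1.4 kb and 5.0 − 1.4 = 3.6 kb, and those are the strong bands I should expect. TelA junctions at such a repeat tend to come apart as if cut on all four strands, even after gel purification and gentle digestion. If I insisted on the conventional two-arm sizes of 5.0, 2.8 and 7.2 kb, I might reject a sound batch. I will mark those as secondary.

I will digest each recovered band separately. The slower one may be a multimer with several junctions and may give more two-arm fragments, but single arms should still dominate.

Each sample also gets a mock digest, because contaminating hairpin products from telomere resolution would have the same lengths as the arms. Another tube gets unreacted linear plasmid plus nuclease, to test for cutting at the site itself. With clean controls, release of arms supports junction identity.

I won't reclone with an asymmetric centre, since that may give the same pattern. The mechanism is unsettled and could include overdigestion, so I will add a lower-dose lane.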